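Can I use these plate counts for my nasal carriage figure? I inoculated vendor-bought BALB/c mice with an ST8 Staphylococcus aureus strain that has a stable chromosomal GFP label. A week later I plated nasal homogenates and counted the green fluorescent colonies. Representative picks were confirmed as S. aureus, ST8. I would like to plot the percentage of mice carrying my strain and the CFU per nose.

Best answer: Yes, go ahead. Attribution goes wrong when it rests on species and sequence type alone, because commercial mice can bring their own ST8 S. aureus and give positive plates even when the inoculum never establishes. That situation calls for shipment screening and finer typing.

You counted colonies expressing GFP, which native mouse staphylococci do not make, so each counted colony is already tied to your inoculum. Correct the fluorescent counts for dilution and plated volume, plot CFU per nose and the percentage positive, and state your detection limit.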